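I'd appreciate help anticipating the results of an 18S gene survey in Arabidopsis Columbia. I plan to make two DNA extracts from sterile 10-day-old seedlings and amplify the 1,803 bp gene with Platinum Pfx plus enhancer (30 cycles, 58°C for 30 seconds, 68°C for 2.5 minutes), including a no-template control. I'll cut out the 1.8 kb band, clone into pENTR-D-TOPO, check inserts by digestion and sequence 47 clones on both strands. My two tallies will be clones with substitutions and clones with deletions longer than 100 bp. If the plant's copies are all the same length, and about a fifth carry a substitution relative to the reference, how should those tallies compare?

The 18S sequence encodes a heavily folded RNA, and its single-stranded DNA can fold too. A polymerase can occasionally skip across a hairpin or between short repeats, producing an internal deletion that the plant never had. Since your genomic copies are all the same length, the question is whether such artefacts could be common enough to fill your second tally.

That is unlikely with this protocol. The enhancer helps open secondary structure, and 2.5 minutes is ample extension time for 1.8 kb. Shorter products can be favoured in amplification and cloning, but you are cutting out the full-length band first. Molecules missing several hundred bases will run well clear of it. One missing just over 100 bp could enter a generous slice, but it would have to be abundant to turn up repeatedly among 47 clones. Deletion after cloning is also uncommon for a single insert of this size in a standard recA-deficient host, because you are not cloning the tandem array. A rare shortened insert would show in the digest or the sequence.

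For substitutions, a fifth of 47 is about 9 clones, and sampling alone gives a rough range of 4 to 15. Pfx proofreads, but 30 cycles across 1.8 kb could still add a change to a few more clones. Those errors will generally appear once each at scattered positions, whereas a common genuine variant should recur in both extracts. Sequencing both strands will remove most base-calling mistakes.

You should therefore expect substitutions to clearly outnumber deletions, with roughly 9 to 12 clones carrying substitutions as a central estimate, and most likely none carrying a deletion longer than 100 bp.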